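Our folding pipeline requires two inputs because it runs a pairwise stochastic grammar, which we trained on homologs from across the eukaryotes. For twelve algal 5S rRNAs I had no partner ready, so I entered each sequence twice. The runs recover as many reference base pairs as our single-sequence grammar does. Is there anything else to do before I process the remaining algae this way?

Count the false pairs first. Your grammar may have learned that conservation signals pairing, and a duplicated sequence looks conserved everywhere. It can then predict extra pairs without recovering more true ones, which sensitivity cannot reveal.

With both grammars trained on the same structures, calculate positive predictive value (correct/predicted pairs) for those twelve RNAs. A drop alongside flat sensitivity indicates overcalling. The loss could approach ten points, although evidence across models is thin. Use the single-sequence grammar for the remaining algae unless you can find partners of about 55–80% identity.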